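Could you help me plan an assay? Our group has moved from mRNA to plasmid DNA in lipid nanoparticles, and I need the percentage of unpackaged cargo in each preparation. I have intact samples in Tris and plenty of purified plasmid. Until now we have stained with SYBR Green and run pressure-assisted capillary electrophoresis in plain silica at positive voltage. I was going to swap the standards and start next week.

Change the separation as well as the standards. Under your conditions, stained DNA particles overlap free plasmid, even though free mRNA separates. You could either count particles as unpackaged DNA or conclude that none is present.

First, suppress electroosmotic flow by rinsing for one minute with a dynamic neutral coating in place of NaOH. Then switch to about −10 kV with 0.6 psi forward pressure, using 25 mM Tris, pH 8.0, with 1:10,000 SYBR Green. In a 50 µm, 40 cm capillary with 30 cm to the detector, plasmid should arrive within roughly three minutes, comfortably before the particles.

Verify that peak by adding plasmid. Also open a separate aliquot before staining, using 10–50% propanol for ten minutes at room temperature, at a level beyond which release stops rising.

Read intact and opened samples against matrix-matched standards, because packaged DNA gives less signal. Report 100 × free / total, using dilution-corrected concentrations. The procedure is not broadly validated, so establish recovery, linearity and detection limits yourself.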